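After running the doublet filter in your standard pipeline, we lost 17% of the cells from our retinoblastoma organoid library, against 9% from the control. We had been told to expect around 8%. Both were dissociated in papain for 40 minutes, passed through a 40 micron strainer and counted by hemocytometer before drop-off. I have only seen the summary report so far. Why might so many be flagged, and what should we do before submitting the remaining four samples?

My best bet is that the tumor library was overloaded or contained small clumps. Retinoblastoma cells are small, sticky and easily undercounted, and pairs pass straight through a 40 micron strainer. Your control's 9% is essentially on target.

Check the recovered cell number in the summary first. Standard 10x 3' v3 chemistry gives roughly 0.8% doublets per thousand cells recovered, so around 20,000 cells would explain your result through loading alone. If recovery was near 10,000, suspect clumps or overcalling, since cycling tumor cells with high RNA content or mixed lineage expression can resemble doublets.

Ask us for the doublet score histogram, the expected rate used, and a UMAP showing flagged cells, UMI counts and cell cycle scores. High counts with incompatible markers, such as cone and Müller glial genes together, suggest real doublets. Cone genes alongside ganglion or horizontal markers such as GAP43 or ONECUT2 are weaker evidence, because single human retinoblastoma cells can express both. If the flags mainly cover a coherent MKI67 and TOP2A population, we should adjust the threshold and compare a second caller, which needs no resequencing.

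Hold the remaining four until that is checked. For those, include DNase with the papain, triturate gently, resuspend in calcium-free PBS with 0.04% BSA and strain just before loading. Count with a fluorescent viability stain, aiming for over 85% viability and under 5% aggregates. If clumps persist, try another ten minutes of digestion on a spare organoid. Targeting 6,000 to 8,000 cells will also reduce loading doublets.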